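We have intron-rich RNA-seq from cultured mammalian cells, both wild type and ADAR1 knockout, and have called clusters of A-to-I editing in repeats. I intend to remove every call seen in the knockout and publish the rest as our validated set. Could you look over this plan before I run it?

Validate against an ADAR1/ADAR2 double knockout instead. ADAR2 alone can keep nearly half of clustered repeat editing going, particularly in introns, so your filter risks deleting many genuine calls. Measure G/(A+G) in each adequately covered cluster, and accept those falling by at least 85% from wild type to double knockout. Use your existing knockout solely to gauge ADAR1 dependence. Experience is mixed across laboratories, so check what survives in yours: an excess of editing-type clusters over C-to-T and G-to-A clusters in the single knockout indicates real editing.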